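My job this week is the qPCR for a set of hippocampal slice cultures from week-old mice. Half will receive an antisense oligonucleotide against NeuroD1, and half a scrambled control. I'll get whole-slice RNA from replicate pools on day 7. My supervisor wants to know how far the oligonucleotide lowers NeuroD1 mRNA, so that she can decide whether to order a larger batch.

NeuroD1 in these slices makes me pause, because it is a poor stand-in for neurogenesis. In untreated cultures, the whole-slice transcript stays about level while granule cell production falls by roughly nine-tenths. If I were asked to follow that decline, I'd use doublecortin against freshly cut tissue, and for a treatment effect on neurogenesis I'd count newborn cells.

But she is asking how much NeuroD1 mRNA remains after a knockdown. The transcript is itself the quantity of interest, and qPCR measures it directly. Whatever keeps it level in untreated slices doesn't affect that logic, since I'm making no inference about cell birth.

So the ordinary design is right. I'll compare antisense and scrambled pools harvested on the same day, check primer efficiency, include no-reverse-transcriptase controls, and confirm that the reference gene is steady between groups. Relative expression will be 2^−ΔΔCt with the scrambled group as calibrator, and percent knockdown will be 100 × (1 − relative expression).

I'll run the NeuroD1 plate as requested and send her the knockdown with its spread across replicates.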